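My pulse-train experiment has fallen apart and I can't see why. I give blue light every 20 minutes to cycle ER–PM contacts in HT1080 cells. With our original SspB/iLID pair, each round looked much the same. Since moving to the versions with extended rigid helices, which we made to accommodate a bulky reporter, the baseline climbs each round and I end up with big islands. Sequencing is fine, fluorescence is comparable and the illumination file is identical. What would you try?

The helices are the likely cause. Longer rigid spacers make contacts form faster, grow larger and dissolve more slowly and less completely, so each pulse builds on surviving contacts. Their extra reach may engage more tethers, though that mechanism is unproven.

1. Give one pulse and follow contact area for an hour without blue imaging light, alongside an unlit dish. If contacts clear slowly, lengthen the interval and shorten the pulse. If they plateau above baseline, waiting may not suffice.

2. Use the shortest spacer that admits your reporter. This is my best bet for a fix.

3. If you need the full length, lower expression to shrink the contacts and try a weaker SspB (micro instead of nano, or milli instead of micro).

Failing that, express each half alone. Clustering implicates the helix or reporter, so change the spacer or use a strictly monomeric tag. Also check the islands for STIM1 and Orai1, since wider gaps can admit complexes that could stabilise them.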